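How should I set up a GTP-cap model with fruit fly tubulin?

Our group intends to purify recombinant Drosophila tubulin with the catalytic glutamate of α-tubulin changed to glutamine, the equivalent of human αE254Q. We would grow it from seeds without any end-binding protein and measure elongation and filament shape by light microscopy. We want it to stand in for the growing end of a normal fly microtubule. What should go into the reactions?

Make the asparagine mutant too, and begin with 20% Q and 80% N. In human α1B/βIII tubulin, Q alone elongates around 50% faster than wild type, nucleates nearly threefold faster and curves more when EB3 is present. The 20:80 blend essentially corrects this in the human protein. For fly tubulin without EB3 it is a starting point, so the step that matters most is a comparison with your own wild type.

1. Purify wild-type fly tubulin of the same isotypes, prepared in the same way as the mutants.

2. Run seeded growth with 2 µM Q plus 8 µM N beside 10 µM wild type. Use 1 mM GTP and the same buffer and temperature, and record plus-end speed and shape.

3. Add 40 nM fluorescent EB3 to a separate sample of the blend and see whether it binds evenly or in segments. Keep it out of the speed comparison, since your real experiment lacks it. Even binding is not enough by itself, because pure human Q passes that test too.

4. If the blend is fast or curved, try less Q first. If it is slow or the EB3 signal is segmented, try more.

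5. One way to pick the new ratio is to measure speed at several Q fractions f, keeping total tubulin at 10 µM, and fit v(f) = v0 + A[1 − exp(−kf)]. Here v0 is the speed of pure N, A is the rise to the plateau and k sets how quickly it is approached. The fraction matching the wild-type speed w is f = −ln[1 − (w − v0)/A]/k.

6. Test your chosen blend against wild type on properties you did not adjust, such as nucleation rate and protofilament number.

If those agree too, adopt that ratio as your fly cap mimic. If they differ, treat it as matched for speed only and revisit the ratio before collecting your main data.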